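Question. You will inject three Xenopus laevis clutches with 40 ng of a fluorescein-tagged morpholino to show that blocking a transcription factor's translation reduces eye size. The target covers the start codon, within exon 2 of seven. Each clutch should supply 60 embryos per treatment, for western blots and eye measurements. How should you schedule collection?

Model answer. The binding site exists before the message has been assembled, in a piece that must be recognised to be included. Covering such a piece may get it left out. Losing exon 2 would remove the start codon, so the blot would look just like blocked translation, and a schedule that saved no RNA would leave the mistake undetected.

Morpholinos within internal exons can cause skipping even when they cover the start codon, just as those spanning junctions can cause intron retention, probably by impeding the splicing machinery. I would therefore freeze about ten embryos per clutch for RNA whenever I collect for blots, with control-injected siblings, keeping the dose at 40 ng. Before interpreting eye size, I would run RT-PCR between exons 1 and 3, with DNase treatment and a control lacking reverse transcriptase, adding intronic primers for long introns. I would sequence any shorter or longer product and measure the normal one against a reference transcript.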